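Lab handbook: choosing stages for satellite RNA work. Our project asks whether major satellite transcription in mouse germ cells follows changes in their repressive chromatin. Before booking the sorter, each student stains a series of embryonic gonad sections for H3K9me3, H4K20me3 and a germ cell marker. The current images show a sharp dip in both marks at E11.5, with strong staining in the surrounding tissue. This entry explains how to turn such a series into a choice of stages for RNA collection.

Establish how much of the dip is real before choosing stages. Ordinary fixation can make reduced marks seem absent in germ cells while sparing their neighbours.

1. Fix E11.5 tissue (44–47 somites) for three hours in ice-cold 4% paraformaldehyde. Prepare cryosections, because H3K9me3 is unreliable in paraffin.
2. Thaw the slides and wash with PBS to remove embedding medium.
3. **Post-fix for 30 minutes at 37 °C**, then rinse in PBS. Fresh 4% paraformaldehyde is a sensible choice. This step matters most, because extra fixation preserves the germ cell signal, although the mechanism is unproven.
4. Give a companion slide ten minutes at room temperature instead. This is insufficient, so the pair reveals sensitivity to fixation. The supporting evidence is qualitative, which makes your own check worthwhile.
5. Skip heat retrieval. Cryosections stain without it, and citrate alone does not prevent false H4K20me3 loss in paraffin.
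6. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum. Incubate overnight at 4 °C with antibodies to the mark and OCT4 (TRA98 at E13.5) to identify germ cells, then add secondaries and DAPI.
7. Make nuclear spreads, which stain more consistently. Digest fresh pooled gonadal regions with a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, then stain.
8. Use identical imaging settings to compare cell types by mean intensity in whole nuclei and in above-background, DAPI-dense regions. Looser pericentromere clustering gives germ cells fainter foci, so appearance alone misleads.
9. Choose collection stages from changes that both preparations support. Expect E11.5 to retain somewhat less H3K9me3 and clearly less H4K20me3, so do not design the RNA experiment around a mark-free stage.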